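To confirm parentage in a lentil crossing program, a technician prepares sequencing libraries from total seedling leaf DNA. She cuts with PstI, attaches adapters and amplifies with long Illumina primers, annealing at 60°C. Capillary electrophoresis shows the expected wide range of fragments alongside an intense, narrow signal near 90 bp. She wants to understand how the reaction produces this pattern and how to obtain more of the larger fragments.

Begin with what enters the tube. Total DNA includes multicopy organelle genomes, and long primers may tolerate partial matches at 60°C. Two nearby, opposing matches can yield a product without adapters. Being shorter than a library molecule therefore does not make something a dimer. Short products also amplify efficiently, so removing them afterward cannot undo their competition.

In common bean, such a peak probably depends on mitochondrial DNA, although mispriming remains an inference. Lentil needs its own test. Process total, mitochondrial, chloroplast, nuclear and lambda DNA alongside water. Signal in lambda or water indicates reagents, whereas signal restricted to the first two indicates mitochondria.

In the latter case, two remedies follow. To reduce the template, dissolve organelle membranes in buffer with 0.5% Triton X-100, sediment the nuclei for 10 minutes at 200 g and extract them. To destabilize partial pairing, cycle about 24 times between 95°C and 72°C, holding each for 20 seconds. Sufficiently long, fully matched primers still bind.

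This reasoning predicts a smaller peak and a surviving smear. Check both before selecting 200 to 500 bp.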